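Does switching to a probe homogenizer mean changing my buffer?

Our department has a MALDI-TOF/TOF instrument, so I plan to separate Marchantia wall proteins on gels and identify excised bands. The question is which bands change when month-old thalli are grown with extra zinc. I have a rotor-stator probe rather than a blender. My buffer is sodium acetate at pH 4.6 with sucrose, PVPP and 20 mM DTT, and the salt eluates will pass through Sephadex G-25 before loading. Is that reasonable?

The probe should be fine if you keep the sample cold, but this plant needs an additional reductant however you break it. Add tris(2-carboxyethyl)phosphine (TCEP) to 10 mM just before the thalli go in. Keep the 20 mM DTT and the PVPP, for which 1% is customary, and include protease inhibitors. Then titrate back to pH 4.6, as TCEP is usually sold as a strongly acidic hydrochloride.

With your present recipe, older Marchantia is liable to go deep brown. Its phenolics oxidize and can couple to proteins, which is as unhelpful for identifying gel bands as for shotgun analysis. Acid probably disables most of the DTT, while TCEP tolerates it. Your G-25 column will remove salt but will not get rid of the dark products, so you have to limit their formation. Measuring total phenolics would not warn you either, because easy plants have similar amounts.

The case for TCEP rests largely on appearance and subsequent successful identifications. Check it on your oldest thalli, aiming for a tan eluate and consistent bands between preparations.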